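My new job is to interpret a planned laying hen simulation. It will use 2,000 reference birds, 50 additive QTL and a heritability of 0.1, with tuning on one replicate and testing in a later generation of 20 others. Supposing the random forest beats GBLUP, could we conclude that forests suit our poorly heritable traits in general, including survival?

The obvious objection is leakage from tuning, but the test replicates are separate, so I can drop that.

What bothers me is that we'd be generalising from a problem with very few causes. A learner that selects its inputs thrives when some stand out, and struggles once the same signal is divided among thousands. A learner that weights them evenly hardly notices the change. Our trees would probably be living off a few large QTL. Survival may have none, so recommending forests by heritability alone could cost us accuracy.

I would believe the win itself. Tuned forests can surpass GBLUP on additive traits with roughly 50 QTL, and our small reference and low heritability make that more likely. But it is mainly QTL number that decides the order. By 5,000 QTL I should expect the forest to shed something over 0.1 in accuracy, with GBLUP nearly unchanged. I'll add nested scenarios of 100 and 5,000 QTL and report paired differences for each. Then I'll look at how much variance the top regions explain for each real trait, and shortlist a forest only where the 50-QTL scenario looks plausible.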